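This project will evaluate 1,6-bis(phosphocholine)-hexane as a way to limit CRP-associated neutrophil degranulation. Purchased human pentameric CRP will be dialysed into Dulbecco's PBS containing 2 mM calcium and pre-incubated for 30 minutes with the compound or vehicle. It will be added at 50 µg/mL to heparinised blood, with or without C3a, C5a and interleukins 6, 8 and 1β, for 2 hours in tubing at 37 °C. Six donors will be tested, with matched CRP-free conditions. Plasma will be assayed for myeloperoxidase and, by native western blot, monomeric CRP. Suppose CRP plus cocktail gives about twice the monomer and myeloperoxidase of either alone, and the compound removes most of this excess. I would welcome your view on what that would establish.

Let's follow the CRP from the vial. Some could already be monomeric, although calcium favours the pentamer during dialysis. Whatever monomer we start with goes equally into the CRP-alone and CRP-plus-cocktail tubes, so it cannot itself supply the difference. Could it cooperate with the cocktail to release myeloperoxidase? Possibly, but the compound acts by occupying phosphocholine sites and pairing intact pentamers, and it should not remove existing monomer. Losing most of both excess signals therefore argues against starting contamination as the driver. A lane of the dialysed stock would show how much there is.

Next, the pentamer meets activated membranes, binds and can dissociate. Some monomer stays on cells or tubing and never reaches our blot, while some travels into plasma, including on microvesicles. So we measure only the recovered fraction. To fake inhibition, the compound would have to send much more monomer into the discarded material. Since it blocks CRP's attachment to membranes, reduced formation is much more likely.

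Now we follow myeloperoxidase out of the granules. Some sticks to cells and surfaces, and heparin affects that binding, but every tube has the same anticoagulant and tubing. The matched CRP-free conditions tell us whether the compound suppresses release or disturbs the assay independently of CRP. If those are unchanged, neither explains our result.

We would then have good evidence that the compound limits CRP-dependent myeloperoxidase release and the appearance of plasma monomer in stimulated human blood ex vivo. That supports developing it further and fits inhibition of membrane binding and dissociation. We would not have proved that monomer causes the degranulation, because blocking pentamer binding could reduce both in parallel. Nor does twice either treatment alone establish synergy, since additive effects could give that.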